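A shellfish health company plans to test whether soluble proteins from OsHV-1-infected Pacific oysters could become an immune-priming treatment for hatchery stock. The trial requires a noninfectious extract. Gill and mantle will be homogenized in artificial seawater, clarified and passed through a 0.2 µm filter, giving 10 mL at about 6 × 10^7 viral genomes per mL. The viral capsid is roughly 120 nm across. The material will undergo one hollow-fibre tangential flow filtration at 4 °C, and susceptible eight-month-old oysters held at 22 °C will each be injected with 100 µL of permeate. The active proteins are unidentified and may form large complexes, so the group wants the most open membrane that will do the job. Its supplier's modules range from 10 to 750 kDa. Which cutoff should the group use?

On size alone we would pick 750 kDa, since its nominal pores are a few tens of nanometres across, well below a 120 nm capsid, and the enveloped virion is larger still. That would be enough to retain most of the virus. But we are injecting the permeate, so what matters is the small fraction that escapes.

Before ultrafiltration, each dose would contain 6 × 10^7 per mL × 0.1 mL = 6 × 10^6 genomes. Even 99.99% retention would leave 6 × 10^6 × 10^-4 = 600 per oyster. Many genomes will not represent infectious particles, but injection bypasses the animal's external barriers, and young susceptible oysters at 22 °C could amplify a small inoculum.

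Nothing else in the process protects us. The 0.2 µm filter has already let this material through, 4 °C preserves infectivity, and there is only one ultrafiltration step. A cutoff rating also describes typical retention rather than the largest pore, so rare oversized pores in the 500 or 750 kDa modules could pass enough virus to matter. That is a risk rather than a known leak, and 300 kDa reduces it without giving us much assurance.

Going down to 10 or 30 kDa would add margin, but would remove many of the ordinary proteins we want to test. At 100 kDa, pores are roughly a tenth of the capsid diameter and many proteins still pass. We may lose large complexes, but recovering them is a preference, whereas noninfectivity is a requirement.

We should use 100 kDa. I expect a noninfectious permeate with moderate confidence, and am less sure that it will keep the priming activity. We should integrity-test the module, and release the batch only after a small, contained group of injected oysters shows neither disease nor rising viral DNA.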